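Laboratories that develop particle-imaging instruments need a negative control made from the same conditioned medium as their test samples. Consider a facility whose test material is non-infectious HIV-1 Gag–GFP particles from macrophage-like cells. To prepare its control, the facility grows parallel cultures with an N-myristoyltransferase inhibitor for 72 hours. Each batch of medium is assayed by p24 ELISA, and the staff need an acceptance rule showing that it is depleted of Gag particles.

The acceptance rule should rest on pelleted Gag, because a limit on total p24 could reject the best batches. Inhibiting myristoylation can roughly triple supernatant p24 while making particles undetectable. Unassembled Gag apparently leaves the cells in soluble form, which the ELISA also detects. The size of this rise is known from only one engineered line, so each facility should measure its own.

Choose a dose that reduces clickable myristate incorporation while preserving viability. Clear treated and vehicle media at 3,000 g for 10 minutes, reserving aliquots for ELISA. Centrifuge equal test portions through 20% sucrose at roughly 120,000 g for one hour at 4°C, and blot equal proportions of the pellets. Record total, pelleted and cellular Gag as treated divided by vehicle.

Accept a batch when its pellet lacks detectable Gag, the vehicle pellet gives a clear band, and spiking treated medium with vehicle medium restores the band. Report the ELISA separately as "total supernatant p24". An accepted batch may still be rich in Gag antigen, which assaying the layer above the cushion will reveal.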